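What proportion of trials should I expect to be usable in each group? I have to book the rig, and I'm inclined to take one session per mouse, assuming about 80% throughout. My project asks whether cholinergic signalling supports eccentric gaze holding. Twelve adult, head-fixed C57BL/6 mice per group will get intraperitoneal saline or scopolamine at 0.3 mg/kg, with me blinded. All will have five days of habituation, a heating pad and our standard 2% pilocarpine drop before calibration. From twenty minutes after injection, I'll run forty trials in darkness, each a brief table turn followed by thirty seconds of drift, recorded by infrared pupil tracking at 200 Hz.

The 80% figure has to hold in two groups whose eyes may behave quite differently. Habituation and warming should limit struggling, blinding protects trial scoring, and 200 Hz is ample for slow drift. What concerns me is whether there will be a trackable pupil.

In darkness a mouse pupil dilates until the lids clip its edge, which is why the pilocarpine is there. Pilocarpine constricts it through muscarinic receptors on the iris sphincter, and scopolamine blocks those same receptors. Given systemically, it reaches the iris as well as the brain. The standard drop has therefore earned its reputation under conditions that apply only to the saline group.

Might 2% applied locally outcompete 0.3 mg/kg? Possibly, since the antagonism is competitive, but scopolamine binds tightly and I can't predict the balance. A good calibration wouldn't reassure me if it came before the drug had taken full effect. Forty trials take at least twenty minutes, so the pupil could keep widening through the recording.

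The losses would also be selective. A large pupil is most likely to be clipped at eccentric positions, exactly where gaze holding is measured, and a changing diameter can shift the estimated centre and mimic drift. Extra sessions would not cure that, because they would collect more of the same biased remainder. So 80% may be reasonable for saline, if that is the rig's usual yield, but for scopolamine it could be anywhere from similar to almost nothing.

Before booking the full block, I'd run two or three spare mice through the exact scopolamine and pilocarpine schedule, in darkness for the whole session, scoring pupil diameter and usable trials at eccentric positions. If the pupil stays small and stable, I'd book one session per mouse using the observed yield. If it dilates beyond reliable tracking, I'd switch both groups to a method independent of the pupil, such as an eye-mounted marker or magnetic tracking, and book once that works.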